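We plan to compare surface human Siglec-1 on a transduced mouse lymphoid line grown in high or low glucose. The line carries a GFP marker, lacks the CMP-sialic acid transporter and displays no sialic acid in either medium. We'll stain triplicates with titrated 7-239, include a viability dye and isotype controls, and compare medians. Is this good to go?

Changing the sugar supply can change a cell's coat, and you are measuring through one epitope. If that site is more obstructed in one group, the group will seem to have less target. DNA breaks in mouse eggs can likewise escape staining, probably because disarranged chromosomes conceal them.

For Siglec-1, the known obstruction requires sialic acids on the same cell. They impede even the nanomolar 7-239, which explains why its staining ordinarily rises after neuraminidase and why the little-affected 7D2 is the better abundance probe when sialylation varies.

Your cells have no surface sialic acid in either medium, so that mask cannot form. Run the plan with 7-239 as it stands, gate on live single cells, and compare the background-subtracted medians.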